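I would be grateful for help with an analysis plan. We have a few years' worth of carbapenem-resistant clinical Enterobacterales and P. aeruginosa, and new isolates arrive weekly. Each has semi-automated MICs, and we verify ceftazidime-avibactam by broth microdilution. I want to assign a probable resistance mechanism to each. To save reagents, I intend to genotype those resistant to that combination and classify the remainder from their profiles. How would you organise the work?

The most important change is to genotype the susceptible group too. Your design would never detect a metallo-β-lactamase (MBL) in an isolate with an MIC of 8/4 mg/L or below. Such isolates exist, and some make active enzyme that seems to need more zinc than standard media provide. Verification by microdilution offers no guarantee against this.

Begin with provisional labels. For susceptible Enterobacterales, favour KPC, OXA-48-like enzymes, or porin loss combined with ESBL or AmpC. Leave class B open in all species.

Next, test everything for NDM, VIM and IMP genes. For new patients, obtain PCR or lateral flow results ahead of ceftazidime-avibactam therapy. Whenever a susceptible isolate is positive, flag its MIC as unreliable and contact the treating team. Nobody yet knows how dependably these infections respond.

Then establish whether each discordant isolate has a functional enzyme, since a broken gene would explain susceptibility without involving zinc. Give 10 µg meropenem disks four hours in paired broth suspensions, one plain and one with 5 mM EDTA, followed by overnight incubation on a susceptible E. coli lawn. Call an MBL when the plain suspension shows carbapenemase activity and EDTA enlarges the zone by at least 5 mm. Sequence the others to look for truncations or a serine carbapenemase obscuring the effect. This assay is also your fallback if molecular reagents run out.

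For confirmed producers, compare replicate MICs in ordinary medium and at several zinc sulfate additions spanning about 0.07–0.17 mmol/L, alongside control strains and growth controls. This often uncovers resistance, but failure to do so does not disprove an MBL. Treat it as research only, because it has little evidence behind it, lacks validation and may alter other drugs' results.

Lastly, calculate susceptible carriers divided by all carriers for each species. Allow for up to about a tenth in P. aeruginosa and anywhere from zero to roughly a quarter in Enterobacterales. The highest rates remain unexplained, and with so much variation between collections you need your own figure.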